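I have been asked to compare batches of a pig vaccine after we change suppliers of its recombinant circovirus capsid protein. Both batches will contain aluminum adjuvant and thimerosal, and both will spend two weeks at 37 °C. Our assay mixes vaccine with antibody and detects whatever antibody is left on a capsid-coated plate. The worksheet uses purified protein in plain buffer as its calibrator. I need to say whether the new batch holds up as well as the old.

My vaccines contain thimerosal and my calibrator doesn't. In the equivalent assay for poliovirus-like particles, thimerosal pulls down the maximum signal and alters the slope without any heat. It may do that here too, making weak batches look stronger.

I need a preliminary plate with dilutions of antigen-free placebo and unheated vaccine at 100% and 50% antigen, each made with and without our full thimerosal dose. An unchanged placebo and overlapping curves let me keep the worksheet. A depressed placebo means interference, while a change only in antigen wells sends me looking for protein damage.

With interference, I'll first try each batch's own 4 °C vials as its reference. I'll lock the reference's plateaus and slope and calculate retention as 100 × reference EC50/heated EC50, using the fitted midpoints. Known samples must recover at 80–120%, with relative standard deviation within 20%.

That sets both batches to 100%, even if one starts out damaged. I'll report heat retention only after recovery passes, and withhold any claim of equal starting potency until I can compare them free of interference.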